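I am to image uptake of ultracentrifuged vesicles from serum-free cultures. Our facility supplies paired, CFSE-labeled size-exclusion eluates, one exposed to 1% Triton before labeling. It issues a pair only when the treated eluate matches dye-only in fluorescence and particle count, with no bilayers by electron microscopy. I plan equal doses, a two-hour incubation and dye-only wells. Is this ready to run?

Serum particles would be most people's worry, but these cultures contain no serum.

I do notice a negative control made by wrecking the sample, and wreckage can remain detectable. Brief Triton treatment can leave cells nearly as bright as untreated vesicles do, possibly because vesicles survive or protein aggregates take up dye. Either route, however, requires labeled material to remain in the eluate.

The facility's release conditions exclude that for the very tube I will use. It will have no excess fluorescence to deliver, and no excess particles to form puncta. The plan is ready. I will dose equal volumes from equal starting material and use the treated sample as my negative control, with nothing added to the protocol.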